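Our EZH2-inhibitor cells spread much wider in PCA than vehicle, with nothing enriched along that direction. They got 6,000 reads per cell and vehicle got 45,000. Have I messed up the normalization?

Probably not. The likeliest cause is the 7.5-fold depth difference, which normalization can't undo. Scaling equalizes totals, but shallow cells still have more zeros and sampling noise, so they can fan out in PCA along a direction with no biological meaning.

1. Color the PCA by log UMIs, genes detected and mitochondrial fraction, looking within the treated group. If the outlying cells have the fewest counts, the spread is probably technical.
2. Run the deciding test by downsampling vehicle to 6,000 reads per cell, using downsampleReads in DropletUtils on molecule_info.h5 with a proportion of about 0.13. Check that the UMI distributions now match, thinning counts further if needed, then redo variable gene selection and PCA. If vehicle spreads just as widely, depth explains it.
3. Find out why the treated library is shallow. Too few total reads points to uneven pooling. Far more called cells than expected, or a poor knee in the barcode rank plot, suggests debris or dying cells, which need stricter cell calling and ambient RNA correction.
4. If healthy treated cells remain more dispersed at matched depth and cell cycle phase, it may be real. EZH2 inhibition can derepress different genes in different cells without producing any GO enrichment. Test the loadings against H3K27me3 targets from a similar cell type, count how many of those targets each cell expresses, and confirm it in independent replicates.

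The lasting fix is to sequence the existing treated library up to about 45,000 reads per cell. That needs no new cells, and is worthwhile if Cell Ranger reports low sequencing saturation. If saturation is already high, the library has little complexity and you should repeat the capture, hashing both conditions into the same lane.

In the meantime, pseudobulk comparisons across replicates tolerate unequal depth reasonably well. SCTransform may reduce the depth trend, but I wouldn't use Harmony to force the groups together, because it could remove the drug effect too.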